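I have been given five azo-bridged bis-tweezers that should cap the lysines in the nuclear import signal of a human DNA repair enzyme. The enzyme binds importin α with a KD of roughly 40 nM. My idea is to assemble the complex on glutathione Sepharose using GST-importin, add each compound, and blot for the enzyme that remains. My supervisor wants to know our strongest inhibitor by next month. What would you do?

Measure how far each compound shifts the apparent KD in solution, using fluorescence anisotropy. Your beads may adsorb these tweezers, concealing good inhibitors and flattering any that stay dissolved, and your preassembled complex may resist displacement. Order a Cy5-labelled signal peptide today. Mix it at 50 nM with 20 µM compound first, then add increasing importin from a stock containing both at those same concentrations. Fit a quadratic binding curve, and repeat with solvent alone. Take forward the compound that reproducibly raises KD by the largest factor, calling a tie wherever confidence intervals overlap.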